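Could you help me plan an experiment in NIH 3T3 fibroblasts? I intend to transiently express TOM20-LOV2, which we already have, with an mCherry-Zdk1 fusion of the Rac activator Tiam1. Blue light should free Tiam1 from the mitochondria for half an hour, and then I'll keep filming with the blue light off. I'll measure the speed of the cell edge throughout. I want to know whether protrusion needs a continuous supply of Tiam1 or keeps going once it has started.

Build the experiment around confirming, in each cell, that Tiam1 goes back to the mitochondria. LOV2 reverts quickly in darkness, but cargo can stay in the cytosol anyway, and the resulting protrusion would look self-sustaining.

Anecdotally, your anchor forms aggregates and recaptures another cargo, GEF-H1, poorly. The default for a new build is NTOM20-CCL-moxBFP-CCL-LOV2, although how much it helps is uncertain. Even that anchor recovers GEF-H1(C53R) in only about half of transiently transfected U2OS cells after long illumination. Tiam1 in fibroblasts may differ, so test what you have before rebuilding.

1. Image mCherry by epifluorescence before light, after release and through about 30 minutes of darkness. Measure cytosol away from the nucleus and dense mitochondria.
2. Run this pilot with both your intended exposure and a brief pulse that releases a similar amount.
3. Keep your anchor if recapture is complete. If only the long exposure fails, try shortening it. If failure follows expression level, try another plasmid ratio. If it follows aggregates, test the moxBFP anchor beside yours. None of these is a proven cause.
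4. Unless the pilot favors a shorter exposure, start with about 3 μW of roughly 427 nm light for 30 minutes. Lower it in three steps over 10 minutes, then allow about 33 minutes of darkness. This is a usable schedule, with no known recapture advantage over others.
5. Score recapture before looking at edge speed. A cell passes if cytosolic mCherry rises in the light, then falls toward baseline as the mitochondrial signal returns. This step protects you whatever causes the failures.
6. Exclude the other cells from the reversal analysis, and report how many there were.
7. In the passing cells, check whether protrusion subsides as cytosolic Tiam1 falls.

Conclude that protrusion outlasts its trigger only if it continues in cells where you have seen Tiam1 return.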